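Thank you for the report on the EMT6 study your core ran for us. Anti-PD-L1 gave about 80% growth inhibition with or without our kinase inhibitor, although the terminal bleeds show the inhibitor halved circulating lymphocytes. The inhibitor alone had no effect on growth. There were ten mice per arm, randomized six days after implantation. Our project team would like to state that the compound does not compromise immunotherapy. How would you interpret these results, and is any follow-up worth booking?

The compound did not detectably reduce anti-PD-L1 efficacy here, but the broader claim goes too far. Small immunogenic tumors can respond to checkpoint blockade even when T cells are scarce. EMT6 treated from day six is quite responsive, so half the usual lymphocytes may still be enough, and ten mice per arm could miss a moderate loss.

I would write: "In an early-treatment EMT6 model, anti-PD-L1 produced approximately 80% growth inhibition with or without the compound, despite a 50% reduction in circulating lymphocytes."

One follow-up is worth booking if you plan to combine these clinically:

- Start at 100 to 150 mm³, with an anti-PD-L1 dose giving about 50% inhibition. A pilot at 1, 3 and 10 mg/kg twice weekly should help find it. Try more than one starting size, since responses in larger tumors vary between labs and you need a clear benefit to detect its loss.
- Repeat the four arms at clinically relevant inhibitor exposure, adding anti-PD-L1 with partial CD8 depletion to show that the assay detects impairment.
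- Define an acceptable loss of efficacy beforehand and power for it, which may take 15 to 20 mice per key arm, or more.
- Follow complete responses and regrowth, then rechallenge cured mice to test memory.
- Count T cells in blood, spleen and tumor in satellite mice, since low blood counts can reflect redistribution.

First, compare individual growth curves and the confidence interval between the two anti-PD-L1 arms, because similar means can hide fewer regressions. If the follow-up reveals interference, try intermittent dosing or starting the antibody first.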